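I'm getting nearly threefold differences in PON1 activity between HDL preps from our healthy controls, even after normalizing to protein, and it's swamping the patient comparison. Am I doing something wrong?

Probably not. A threefold spread in PON1 activity is normal among healthy people, and normalizing to protein won't remove it because PON1 is only a tiny part of HDL protein.

Genotype is the likeliest cause, especially if your substrate is paraoxon. Q192R changes paraoxon hydrolysis severalfold, while promoter variants and L55M are associated with different enzyme levels. Try phenyl acetate, which is much less sensitive to Q192R. Use 1 mM substrate in 20 mM Tris, pH 8.0, with 1 mM calcium chloride, and read initial rates at 270 nm and 25 °C in a UV plate, subtracting a substrate blank.

Next comes loss during isolation, since high-salt ultracentrifugation strips off variable amounts of PON1. Keep spins identical or switch to gel filtration, and normalize to apoA-I so that albumin carryover doesn't distort the result. Also check for EDTA in your tubes and buffers, because PON1 needs calcium and inactivation can be irreversible. Use serum or heparin plasma and keep 1 mM calcium in your buffers.

The quickest check is to assay the starting serum or heparin plasma alongside HDL from your three highest and three lowest controls. If the spread and ranking match, the variation is probably biological. If they don't, prepare one pool three times and assay the discarded fractions too. Activity in the dense bottom fraction indicates stripping, while poor total recovery suggests inactivation.

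For the patient comparison, analyze log activity with Q192R status as a covariate. You don't need DNA, since plotting salt-stimulated paraoxonase against arylesterase activity usually separates QQ donors from R carriers. Mix patients and controls in every batch, include a pooled control, and use the remaining spread to check your sample size. If the preps stay erratic, make serum arylesterase your main endpoint.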